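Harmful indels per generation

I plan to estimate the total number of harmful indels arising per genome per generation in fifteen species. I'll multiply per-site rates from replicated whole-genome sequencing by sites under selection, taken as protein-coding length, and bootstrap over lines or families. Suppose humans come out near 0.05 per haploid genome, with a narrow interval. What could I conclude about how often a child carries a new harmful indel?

A child inherits two haploid genomes, so 0.05 implies 0.1 new coding indels, or about a 10% chance of at least one. But does coding length capture the sites where indels do harm? In humans it covers only 1–1.5% of the genome, whereas roughly 5–10% is under selection. Including those noncoding sites could raise the count severalfold, though their effects are generally milder. Your narrow bootstrap interval cannot reflect that omission, which also affects humans far more than species with compact genomes.

You could conclude that about one child in ten carries a new coding indel, usually deleterious. The total needs recalculating with constrained noncoding sites, and might be, very roughly, a quarter to half of children.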